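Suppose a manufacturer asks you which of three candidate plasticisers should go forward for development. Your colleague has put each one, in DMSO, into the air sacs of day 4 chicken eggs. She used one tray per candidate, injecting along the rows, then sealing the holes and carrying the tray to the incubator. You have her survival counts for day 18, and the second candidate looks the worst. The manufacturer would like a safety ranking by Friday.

Before you rank anything, ask how long those eggs stood after injection. Just minutes with the blunt end up is reported to raise mortality, probably because the young embryo floats directly below the solvent. Your worst candidate may simply have been on the slowest tray, and these counts cannot separate the two explanations.

So repeat the dosing. Randomise the eggs, interleave the candidates with solvent controls, and have the wax already melted. Put 20 µl onto the intact inner membrane, seal, and turn that egg onto its side immediately. Only when it is lying down do you reach for another. Keep it horizontal in the incubator too.

Now, this advice comes from experience rather than a controlled comparison, so nobody can hand you a correction factor for the old counts. Check your own handling by candling solvent-injected eggs alongside untouched ones, hoping to lose no more than about a tenth. And before you declare a winner, measure tissue levels. A plasticiser that never reaches the embryo will look wonderfully safe.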